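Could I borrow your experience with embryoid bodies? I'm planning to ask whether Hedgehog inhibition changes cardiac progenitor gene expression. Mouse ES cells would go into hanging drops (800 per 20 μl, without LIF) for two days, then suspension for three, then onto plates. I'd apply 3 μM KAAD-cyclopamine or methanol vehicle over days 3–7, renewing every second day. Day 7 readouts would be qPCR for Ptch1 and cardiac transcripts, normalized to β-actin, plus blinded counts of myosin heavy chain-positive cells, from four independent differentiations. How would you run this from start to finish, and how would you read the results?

The obvious reading is that if Ptch1 falls along with cardiac transcripts, Hedgehog signalling supports cardiac differentiation. What could undo that? I wonder about general toxicity, since 3 μM is a generous dose. But it would have to kill or stunt cells enough to shift the population, and you'll be watching embryoid body size and outgrowth and counting nuclei anyway, so substantial damage would be visible.

I'd make the drops on day 0, pool into suspension on day 2, and split each batch between drug and matched methanol on day 3. Renew on day 5, when you plate equal numbers onto gelatin. On day 7, harvest RNA and fix parallel wells. Measure Ptch1, Nkx2-5, Gata4, Mef2c, Tbx5 and Myh6, checking that β-actin Ct is steady at equal RNA input. Score myosin-positive cells as a fraction of nuclei in coded, systematically chosen fields. Compare ΔCt values paired by differentiation, with n = 4.

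Read Ptch1 first, because a cardiac null result means little unless it falls. If it falls and cardiac markers hold steady, you have no detectable requirement in this window. Lower progenitor transcripts with fewer myosin-positive cells indicate reduced or delayed differentiation, while lower transcripts with unchanged counts suggest an expression effect that hasn't altered myocyte yield by day 7.

With comparably healthy cultures, the straightforward reading holds, and I'd run it as planned.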